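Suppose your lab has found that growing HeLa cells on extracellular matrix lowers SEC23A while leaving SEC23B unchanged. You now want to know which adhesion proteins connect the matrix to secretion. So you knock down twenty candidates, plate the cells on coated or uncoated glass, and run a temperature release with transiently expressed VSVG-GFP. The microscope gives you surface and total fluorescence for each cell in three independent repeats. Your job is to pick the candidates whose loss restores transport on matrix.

Before you rank anything, ask which cells have a defect to restore. A cell making a little cargo can get by with less SEC23A, probably thanks to SEC23B. A cell making a lot cannot keep up. So expect little change in most cells, and perhaps a quarter less transport in the brightest. Rank on whole-well averages and you may be ranking noise.

First, hold on to those bright cells. Every healthy cell with cargo counts, even one with a blank surface. Make sure the camera wasn't saturated and the antibody wasn't limiting, and don't trim the data where surface signal flattens.

Second, subtract backgrounds and divide surface by total fluorescence, cell by cell.

Third, draw expression boundaries from the control cells on uncoated glass. Try the upper fifth as high, with the rest divided into low and medium. Lock those boundaries for every well in that repeat. You want at least 50 to 100 cells per class in each condition and repeat, so take more fields if necessary.

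Fourth, for each siRNA, class and repeat, divide median transport on matrix by median transport on glass. Call that R. Percentage inhibition is 100 × (1 − R). With control siRNA, test log R against zero across repeats, and use log R(high) − log R(low) to test whether load matters.

Now you can rank. Having chosen the high class in advance, score each candidate by its log R minus the control siRNA's log R, and show the other classes alongside. Check that transport on matrix really rose. And watch for siRNAs that simply lower VSVG expression, because lightening the load can imitate rescue. Brightness within each class must be comparable.

The evidence for this pattern is limited, so plot transport against expression, see whether your shortlist survives a different cutoff, and include a double SEC23 knockdown as a positive control. Whether your hits affect endogenous cargo takes another experiment.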